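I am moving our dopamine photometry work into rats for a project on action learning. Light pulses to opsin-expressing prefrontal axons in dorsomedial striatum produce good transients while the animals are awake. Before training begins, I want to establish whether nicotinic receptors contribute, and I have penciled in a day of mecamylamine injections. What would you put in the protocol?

Dopamine evoked from cortical terminals by light can resist systemic mecamylamine at doses that strongly blunt sensory responses, so an unchanged transient would settle nothing. Use an optofluid cannula to infuse where you stimulate and record. Collect a baseline, deliver 2 µg/µL at 0.06 µL/min for about 10 minutes, and repeat the stimulation. Compare the percentage of the peak remaining with that after saline in the same rats. Mice lose somewhat over half, but these are mouse settings, so pilot them and check specificity by confirming that evoked acetylcholine persists.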